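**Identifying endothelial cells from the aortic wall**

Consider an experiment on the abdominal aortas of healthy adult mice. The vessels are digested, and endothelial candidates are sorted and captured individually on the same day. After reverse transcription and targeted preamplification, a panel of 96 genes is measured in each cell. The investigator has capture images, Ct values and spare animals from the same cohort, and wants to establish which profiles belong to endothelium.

The intuitive filter accepts cells with Cdh5 and without the smooth muscle marker Myh11. In the aorta, it can reject every endothelial cell. All may carry a little Myh11, and a positive-or-negative call treats that preamplified trace like full muscle expression. Filtering is still necessary, since a tenth or more of sorted cells can be contaminants. The solution is to judge Myh11 by its level.

1. Profile smooth muscle cells from the same tissue to learn what full expression looks like.
2. Use intron-spanning assays to avoid signal from genomic DNA. Keep visually confirmed single cells expressing Gapdh and Hprt.
3. Calculate expression as 2^(LoD − Ct), where the detection limit, LoD, is typically 24. Set undetected reactions to zero.
4. Plot each foreign marker in candidates and reference cells before excluding anything by lineage. Weak signal in nearly all candidates calls for a threshold. A minority at reference strength suggests contaminants or doublets.
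5. Start the Myh11 cutoff halfway between the two median Ct values, provided this falls in a clear gap. No universal value exists. Keep Cdh5-positive cells whose Myh11 is undetected or has a Ct above the cutoff, and label overlapping cells ambiguous.
6. Confirm identity from both sides. Retained cells should generally express Gpr116 and Eltd1, while the smooth muscle genes Lgr6 and Mrgprf should be low or absent. Strong expression of both sets suggests a doublet.
7. Continue excluding on presence for markers without widespread background, such as Ptprc.
8. Count losses per marker and condition, repeat the analysis with the cutoff moved one or two cycles, and distrust genes that track residual Myh11. Reassess thresholds in diseased vessels.

Evidence for this background is limited, and it could reflect either transcription or carried-over RNA. Low Myh11 alone proves neither a doublet nor a mesenchymal transition. Relax the filter only where your plots justify it, since strict exclusion generally suits lung, brain and skeletal muscle endothelium.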